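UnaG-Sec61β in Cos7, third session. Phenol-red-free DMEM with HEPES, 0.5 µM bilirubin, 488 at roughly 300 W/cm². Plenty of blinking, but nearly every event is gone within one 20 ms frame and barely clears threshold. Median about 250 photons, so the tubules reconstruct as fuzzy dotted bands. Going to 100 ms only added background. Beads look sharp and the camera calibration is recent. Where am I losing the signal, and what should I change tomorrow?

My best bet is dissolved oxygen. UnaG switches off when its bound bilirubin is photo-oxidized, so in air-saturated medium events end early, and longer exposures only add background.

1. Remove oxygen first. Use phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8 to counter acidification. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin, in a filled, sealed chamber. Keep 20 ms and the same power, and expect continued blinking with events roughly five times longer. The mix also protects cells at this intensity, probably by limiting reactive oxygen. Keep illumination within 15 minutes per cell, change dishes every 20 to 30 minutes and restore growth medium afterwards.
2. Background may be burying what you collect. Use HILO on thin peripheral ER, leave out serum and try riboflavin-free saline with the same additives. Titrate fresh, light-protected bilirubin from 0.1 to 1 µM, remembering that more gives extra events rather than brighter ones.
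3. The emission path may be lossy, which sharp beads won't reveal. Check that the filter passes the 527 nm peak and that no splitter or cylindrical lens is left in.

Tomorrow, record 2,000 frames with and without scavenger on sister dishes. Longer events with more photons confirm oxygen, and you can then lengthen exposure towards 150 ms if ER motion allows. If nothing changes, check the optics and compare background in untransfected cells.

Survival doesn't guarantee normal physiology, so check that the ER still moves. If it stalls, or you're studying an oxygen-dependent process, fix the cells or switch to Halo-Sec61β with PA-JF646.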